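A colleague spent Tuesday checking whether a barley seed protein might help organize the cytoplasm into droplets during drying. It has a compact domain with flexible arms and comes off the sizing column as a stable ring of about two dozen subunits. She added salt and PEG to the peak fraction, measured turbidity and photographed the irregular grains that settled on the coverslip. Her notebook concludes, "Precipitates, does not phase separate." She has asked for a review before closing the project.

Most people would next screen more PEG and salt concentrations. Every well would still start with rings, however, and their arms may be bound within the assembly. Crowding could produce grains across the entire screen without ever testing a free subunit. The conclusion should wait until she has varied the oligomeric state.

She should first run a urea series, using light scattering to see the rings disappear and circular dichroism to check the compact domain. Some secondary structure may go with the ring contacts. She needs the lowest concentration that frees subunits with the domain intact, since any excess works against droplets. If no such window exists, or if assembly is what drives condensation, this treatment is unsuitable.

The crucial change is to add urea first and maintain it after mixing. When the premix supplies a fraction f of the volume, the other solution needs (final urea − f × premix urea)/(1 − f). If her titration indicates 2.5 M, she can mix protein in 3 M urea equally with 2 M urea, 20% PEG 8000 and 200 mM NaCl, all buffered.

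Alongside that sample belong protein in plain buffer, protein in urea, and Tuesday's mixture. Working at room temperature, she should measure turbidity at 350 nm after five minutes, then inspect by differential interference contrast at fifteen. The images decide, since grains are cloudy too.

The strongest cross-check would be an interface mutant unable to build rings. If it gives droplets with no urea, release of subunits is the likely explanation. It would also be the better material for mapping protein and salt dependence, which urea distorts. Fusion or photobleaching should then show how fluid the droplets are.

Even success would leave their existence in seeds unproven. For now, her notebook should read, "Rings aggregate under crowding, and free subunits remain untested."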